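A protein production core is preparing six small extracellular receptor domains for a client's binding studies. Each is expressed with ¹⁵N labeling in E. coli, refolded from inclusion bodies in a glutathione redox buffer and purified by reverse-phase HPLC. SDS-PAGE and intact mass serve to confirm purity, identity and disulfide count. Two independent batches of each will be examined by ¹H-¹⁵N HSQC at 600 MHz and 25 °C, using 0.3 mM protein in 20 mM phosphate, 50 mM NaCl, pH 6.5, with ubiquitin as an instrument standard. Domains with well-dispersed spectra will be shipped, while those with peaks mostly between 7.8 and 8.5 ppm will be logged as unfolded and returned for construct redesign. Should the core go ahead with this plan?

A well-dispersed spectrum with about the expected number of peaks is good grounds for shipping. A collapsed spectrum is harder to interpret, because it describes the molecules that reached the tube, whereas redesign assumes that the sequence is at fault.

Does the spectrum even report on every molecule in the tube? Lines broaden as tumbling slows, so the rigid core of an aggregated protein can disappear while its mobile tails and any unfolded minority stay sharp. A folded but sticky domain could thus show only central peaks in both batches. Ubiquitin would look perfect, and the gel and mass checks would break the aggregates apart. This is only a possibility for these six, but it is cheaper to test than to redesign.

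The core should proceed with a changed rejection rule. For each clustered spectrum, it should count the backbone peaks, since a large shortfall suggests broadening, although overlap can contribute. It should then dilute an aliquot to roughly 20 µM, add a gentle detergent such as CHAPS stepwise, and acquire for much longer. The appearance of many dispersed peaks would argue for keeping the construct and adjusting its buffer. If nearly all the expected peaks are present and remain clustered, disulfide pairing and construct boundaries deserve investigation.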